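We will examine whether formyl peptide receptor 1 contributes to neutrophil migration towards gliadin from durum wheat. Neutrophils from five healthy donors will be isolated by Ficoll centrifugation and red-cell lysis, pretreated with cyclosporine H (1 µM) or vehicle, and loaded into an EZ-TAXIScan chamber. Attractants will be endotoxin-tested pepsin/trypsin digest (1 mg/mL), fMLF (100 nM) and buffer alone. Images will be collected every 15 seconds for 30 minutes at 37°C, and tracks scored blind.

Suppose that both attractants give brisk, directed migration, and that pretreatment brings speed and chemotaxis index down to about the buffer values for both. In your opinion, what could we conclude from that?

My first thought is that losing both responses is also what sick or immobilised cells would show, and fMLF cannot separate those explanations because it uses the targeted receptor. But how plausible is general impairment? It would have to remove nearly all stimulated movement after a short exposure to 1 µM. That is an ordinary concentration for selective FPR1 antagonism, and cyclosporine H lacks the calcineurin inhibition of cyclosporine A. Falling to buffer speed is also just what I would expect of healthy cells that no longer sense the attractant. I think this explanation is unlikely, and preserved migration towards LTB4 or IL-8 would confirm that.

I also wonder what the receptor is sensing. An endotoxin test does not detect bacterial formyl peptides, and cells can release secondary agonists. Neither possibility would undo the receptor's involvement, although both limit claims about the ligand.

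I would conclude that migration towards this durum gliadin digest depends largely on FPR1, on pharmacological evidence, with the fMLF result showing that the blockade worked. I would stop short of saying that a gliadin peptide binds FPR1 directly, which would need defined synthetic peptides and a receptor assay.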